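Have I told you about my two favourite misleading measurements? One is an MRI index of water moving left to right beside brain vessels. Water also moves along nerve fibres that cross in that direction, inflating the index even where the usual map shows a clean region.

The other scores people on learning to ignore a distracting spot on a screen. Those most easily distracted have the most room to improve, so they look like gifted learners. Each measurement answers to two traits while being named after one. That brings me to your project.

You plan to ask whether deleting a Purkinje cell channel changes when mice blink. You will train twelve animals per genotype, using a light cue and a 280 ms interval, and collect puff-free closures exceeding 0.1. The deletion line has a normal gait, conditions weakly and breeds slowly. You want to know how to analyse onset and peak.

You would be judging the quality of a response in animals that differ in its strength, and faint signals are more easily diluted. Random little lid movements are your crossing fibres, since they pass the cutoff looking legitimate. Weak conditioning is your distractibility, the trait that enlarges their contribution. Your mutants' latencies will spread out and slide toward the middle of the search window, even if every learned blink is punctual.

So please put trial amplitude into your primary models for both onset and peak, with genotype, session and random effects for mouse and session within mouse. Graph amplitude against latency, and make sure that the genotypes share a range of sizes. Then refit without amplitude, and again with a cutoff above the small scattered movements, chosen blind to genotype. I would believe a deficit that survives among large blinks of comparable size.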